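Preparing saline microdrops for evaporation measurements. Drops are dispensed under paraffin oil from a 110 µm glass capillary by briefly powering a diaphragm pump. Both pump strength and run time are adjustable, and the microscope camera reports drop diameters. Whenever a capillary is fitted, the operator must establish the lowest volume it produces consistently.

1. Choose full pressure and 10 ms, without a restrictor. Weaker pumping probably overcomes the tip's surface tension more slowly. It requires longer pulses and makes the smallest reliable drop about twice the volume.
2. Measure several diameters and compute πd³/6 for each, so that you can judge scatter.
3. Cut only the time, 1–2 ms per attempt, until delivery turns irregular. Use the briefest pulse that remained regular.
4. Confirm with additional drops. About 25 nL is a guide, but support for that figure is slim and your capillary may differ.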